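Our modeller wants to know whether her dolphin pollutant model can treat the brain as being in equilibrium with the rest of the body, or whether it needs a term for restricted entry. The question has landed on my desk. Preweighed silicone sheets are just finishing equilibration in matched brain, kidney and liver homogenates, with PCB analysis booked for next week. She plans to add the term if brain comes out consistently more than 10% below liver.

Her threshold is small enough for absorbed lipid alone to cross it. Lipid carries extra PCBs into a sheet, and uptake differs by organ, often twofold or more. Suppose my brain sheets gain 0.3% and my liver sheets 1.2%. They would read about 7% and 28% high, making brain look roughly 16% lower even at perfect equilibrium. She would be modelling an artefact.

An average correction would cancel out of the ratio and leave that error intact. Scaling by tissue fat is no better, since lean kidney tends to add about twice the weight that fattier brain does. Support for those typical gains is modest anyway, so I need actual weights.

Before any solvent touches the sheets, I'll wipe, water-rinse and dry them, then return them to the microbalance. Each gets its own fractional gain f in C = A / [m(1 + Kf)], with A the blank-corrected amount, m the original mass and K the congener's lipid/PDMS partition coefficient (23 failing that).

I'll send her each dolphin's ratios both ways, with uncertainty from replicates and blanks, and ask her to decide on the corrected ones.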